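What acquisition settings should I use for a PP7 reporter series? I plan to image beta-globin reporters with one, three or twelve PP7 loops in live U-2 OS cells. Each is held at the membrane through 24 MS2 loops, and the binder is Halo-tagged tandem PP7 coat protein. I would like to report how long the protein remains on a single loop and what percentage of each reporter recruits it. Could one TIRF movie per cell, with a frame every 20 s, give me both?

No, you need two acquisitions. Although its reported affinity is nanomolar, this protein stays on one loop for about 3.6 s on average, with roughly exponential dwell times. Most visits would begin and end between your frames.

For dwell, follow these steps.

1. Use the one-loop reporter and label sparsely, with about 1 nM JFX-646 Halo ligand.
2. Record 100 ms exposures. Check in a pilot that a typical visit covers several frames, and shorten the interval if it does not.
3. Segment each trace into on and off states and analyse the on-times. Off-times depend on protein concentration, so alone they do not give affinity.
4. Confirm that the RNA is still visible when the protein disappears.
5. Repeat across an eightfold range of laser power, and with a loop of roughly tenfold weaker affinity.

If dwell drops as power rises, reduce the light and quote a lower bound. If it holds steady and the weaker loop shortens it, quote an approximate residence time. Loss in this system is mainly dissociation, although tracking dropouts could cut some visits short.

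For recruitment, use 100 nM ligand and take 500 ms protein and 300 ms RNA exposures every 2 s for 5 min. Count an mRNA as positive if it colocalises for at least 8 s at least once. Demanding long, unbroken colocalisation risks rejecting reporters that work. Add a no-loop construct, which should score near zero.

Expect about half to score with one loop, 80% with three and 95% with twelve. Those are fractions of mRNAs and do not describe time occupied. Short dwell alone does not explain the one-loop negatives: they appear not to bind at all, possibly through misfolding, whereas many positives bind repeatedly.

Keep the 8 s rule out of your dwell analysis, where it would retain only about 11% of visits. Take residence time from the fast movies and percentages from the five-minute ones.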